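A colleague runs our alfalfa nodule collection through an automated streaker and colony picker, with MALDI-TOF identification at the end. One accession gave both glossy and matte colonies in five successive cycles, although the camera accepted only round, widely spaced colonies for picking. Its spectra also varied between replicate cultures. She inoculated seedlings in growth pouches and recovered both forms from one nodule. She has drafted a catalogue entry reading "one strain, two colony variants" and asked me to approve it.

I would hold the entry and treat this accession as a suspected mixture. The camera measures the spacing of colonies, but it cannot tell how many cells founded each one. Two bacteria that cling together can form a perfectly round colony, which the robot then transfers cycle after cycle. They can also occupy one nodule, even if only one can nodulate. Her observations fit two organisms as well as they fit one.

The essential addition is vigorous dispersal before plating.

1. Run BOX-PCR on at least three independent cultures. Substantial disagreement points to a mixture, while one variable band means little.
2. Suspend a single colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. There is no established concentration, so use a dilute series and a detergent-free control. Select a level that both forms survive, because killing one would look like successful purification.
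3. Plate dilutions and delay the final imaging for at least a week so that slow growers are included. Pick several colonies of each form.
4. Regrow every line and require one morphology and a repeatable fingerprint.
5. Inoculate alfalfa with each line alone, alongside uninoculated pouches. Nodules should return only the form applied. Retain lines that do not nodulate, since they may be companions.
6. Sequence the 16S rRNA gene and support the identification with MALDI-TOF or housekeeping genes. Compare fingerprints as well, since two strains can share a species name.

If the lines breed true and differ genetically, give them separate entries as co-isolated strains and repeat the measurements made on the parent culture. Her original wording becomes reasonable if the forms match genetically, particularly if well-dispersed cells still produce both. How often each outcome occurs is unknown. For now, the entry should read "two colony types, purity unresolved."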